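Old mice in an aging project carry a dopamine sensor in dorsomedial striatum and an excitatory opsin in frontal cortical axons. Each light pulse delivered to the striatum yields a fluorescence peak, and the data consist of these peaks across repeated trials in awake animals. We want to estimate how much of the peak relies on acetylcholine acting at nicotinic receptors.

Let f be the nicotinic share of the peak and b the fraction of that share a drug removes. Then after/before = 1 − fb, so an unchanged peak may only mean that b is small. Moreover, b depends on the trigger: systemic mecamylamine at 10 mg/kg can suppress sensory dopamine while sparing optogenetic release. Raise b by infusing 0.6 µL at 2 µg/µL over 10 minutes through an optofluid cannula at the recording site. Correcting for saline sessions gives fb ≈ 1 − (drug ratio / saline ratio), a lower bound on f if the block is specific.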